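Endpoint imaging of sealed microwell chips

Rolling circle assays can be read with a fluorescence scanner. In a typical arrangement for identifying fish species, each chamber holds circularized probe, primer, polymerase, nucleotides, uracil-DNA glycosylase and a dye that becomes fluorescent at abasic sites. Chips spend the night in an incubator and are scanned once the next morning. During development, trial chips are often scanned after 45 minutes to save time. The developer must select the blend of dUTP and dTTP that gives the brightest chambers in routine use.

Select the blend from images taken after the full incubation. Early scans mislead because uracil-rich reactions dominate for only about 100 minutes, while those below roughly 2% dUTP tend to be brighter by morning. Load chambers with 0, 0.5, 1, 2, 10 and 100% dUTP, keeping its sum with dTTP fixed. Image periodically through the night, subtract the dUTP-free intensity, and compare the last images. Replicate around the best fraction, extending downward if necessary. These values rest on limited evidence and need checking for each probe and dye.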